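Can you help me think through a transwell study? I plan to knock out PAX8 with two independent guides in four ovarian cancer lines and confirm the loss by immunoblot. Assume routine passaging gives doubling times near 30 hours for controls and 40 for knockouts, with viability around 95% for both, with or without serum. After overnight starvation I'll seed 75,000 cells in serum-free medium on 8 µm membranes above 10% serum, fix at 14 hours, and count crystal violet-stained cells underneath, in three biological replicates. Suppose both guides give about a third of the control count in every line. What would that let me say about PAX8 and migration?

I first want to know whether slower growth could account for the missing cells. Transwell assays were developed around leukocytes, which cross quickly and barely divide, so the count underneath reflects movement. Cancer cells do divide, so I need to size that contribution. Over 14 hours, controls would multiply by about 1.38 and knockouts by about 1.27. That alone would give a knockout count around 92% of control, far from 33%, and correcting for it only raises the result to roughly 36%. Even if knockouts stopped dividing entirely, I would expect about 72%. Death is no better an explanation, since viability is around 95% in both groups, with or without serum.

The other assumption inherited from small, deformable leukocytes is that getting through the pore is not the limiting step. These larger, adherent cells must attach and squeeze through, so altered adhesion or size could contribute. Pores of 8 µm are routine for ovarian cancer cells, however, and nothing here suggests a gross change in either property. I would treat these as possible mechanisms, which a look at an unwiped membrane could begin to assess.

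I would conclude that PAX8 loss reduces transwell migration towards serum by roughly two thirds in all four lines, far beyond what proliferation or death can explain. Agreement between two guides, with protein loss confirmed, makes an off-target cause unlikely. It is fair to say that PAX8 promotes migration in these cells, while leaving open whether it acts through speed, gradient sensing or adhesion.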